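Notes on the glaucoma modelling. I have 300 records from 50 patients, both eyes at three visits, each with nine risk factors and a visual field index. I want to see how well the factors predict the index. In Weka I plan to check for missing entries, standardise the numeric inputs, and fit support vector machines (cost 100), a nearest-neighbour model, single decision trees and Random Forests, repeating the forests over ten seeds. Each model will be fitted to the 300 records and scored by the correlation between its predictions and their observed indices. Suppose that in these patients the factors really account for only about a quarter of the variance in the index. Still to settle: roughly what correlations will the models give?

If the factors explain a quarter of the variance, the best correlation expected in new patients is about the square root of 0.25, or 0.5. Suppose, however, that the analysis reports 0.95, with no missing entries, properly scaled inputs and close agreement across ten seeds. None of those checks can see the responsible step, which is scoring each model on the records used to fit it. Flexible models can memorise the unexplained variation, and here that is practically certain.

A single-nearest-neighbour model finds each record as its own neighbour and returns its observed index. An unpruned tree does almost the same. Each record also appears in about 63% of a forest's bootstrap samples, so most trees have already seen its answer. Only identical inputs with different indices, pruning or a restrictive model would limit this substantially.

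Ordinary ten-fold cross-validation would not fully repair the problem. Each patient contributes six related records, so a held-out record would nearly always have close relatives in training. Models could recognise the patient from stable factors and recall that patient's index. The inflation could be large, because visual fields usually change slowly between visits.

As planned, the correlations should be roughly 1.0 for one nearest neighbour and unpruned trees, 0.95 or higher for Random Forests on every seed, and 0.6 to 0.9 for pruned trees. Support vector machines at cost 100 should give roughly 0.5 to 0.65 with a linear kernel, and 0.9 or more with a sufficiently flexible nonlinear one. The high values would measure memorisation. To measure prediction, build folds that keep all six records of each patient together, supply them to Weka as separate training and test sets, and do scaling and tuning within the training folds. Correlations should then fall to roughly 0.2 to 0.5, with wide uncertainty from having only 50 patients.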